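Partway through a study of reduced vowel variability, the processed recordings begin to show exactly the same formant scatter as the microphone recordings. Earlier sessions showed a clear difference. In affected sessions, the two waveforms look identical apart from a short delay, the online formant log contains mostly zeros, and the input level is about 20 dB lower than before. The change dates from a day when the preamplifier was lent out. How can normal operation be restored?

Restore the preamplifier gain first. The input is most likely below the software's tracking threshold, so no formants are estimated and speech passes through unshifted, explaining both the zeros and the matching waveforms.

1. Compare the preamplifier with its earlier settings. A 20 dB drop strongly suggests an engaged pad. Also check the gain knob, mic/line switch, output connection and phantom power, if needed.
2. Turn the headphones down, then adjust the input until normal speech at the usual microphone distance matches earlier recordings without clipping.
3. Record a few test words. The log should show plausible formants throughout each vowel, and a temporary large fixed shift should be obvious in the output. About 20 trials with the study settings should then show reduced scatter.
4. Recalibrate headphone and masking levels.

If zeros persist, run an old, good recording through the software offline, followed by an affected one boosted by 20 dB. If both track, the fault remains in the input path, so swap the cable or preamplifier. If neither does, restore the configuration from a good session. Lower the tracking threshold only as a fallback, since noise may then trigger it.

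Exclude affected sessions from the reduced-variability condition, as those participants heard essentially unaltered feedback. Photograph the correct settings, and add an automatic warning for trials with mostly zero formants.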